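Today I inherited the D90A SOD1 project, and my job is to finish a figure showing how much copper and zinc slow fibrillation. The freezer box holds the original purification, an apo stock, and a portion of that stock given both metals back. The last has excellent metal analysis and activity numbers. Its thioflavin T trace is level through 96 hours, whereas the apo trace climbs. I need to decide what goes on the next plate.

I should run the original purification too, and count thiols in all three stocks. Those excellent numbers tempt me to assume that only the metals changed, but added copper can permanently oxidize free cysteines without affecting either assay.

I'll label 0.5 mg/ml protein with fresh 3 mM maleimide-PEG (5 kDa) in 1% SDS at pH 7 and 37 °C for three hours. Fewer upward gel shifts than in the original would mean lost thiols. In that case I'll check intact mass for +32 or +48 Da, and try relabeling after reduction and desalting.

The plate needs conditions where cell-metalated protein aggregates, so I'll use pH 7, 0.1 M TCEP and 37 °C, shaking with Teflon beads. If only the remetalated sample stays level, I still can't blame oxidation, since that link is correlational and the sample may hold more copper. I'll also strip it again.

Intact thiols plus restored aggregation would let me credit the metals. Anything less, and my figure compares the original with apo, labeled with the occupancy I measure.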